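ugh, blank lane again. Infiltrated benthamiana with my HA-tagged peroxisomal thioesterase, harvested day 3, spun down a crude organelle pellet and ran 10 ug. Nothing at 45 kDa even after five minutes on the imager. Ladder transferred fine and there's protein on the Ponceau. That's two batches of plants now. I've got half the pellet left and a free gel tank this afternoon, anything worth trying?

Yes, rerun it with much more sample and a known HA-positive control. My first guess is too little target, since a crude pellet is mostly chloroplast protein, but the ladder and Ponceau don't tell you whether the antibodies work.

Load 40 to 50 µg, heated in sample buffer at 70 °C for ten minutes. If you have infiltrated leaf left, grind two discs straight into 100 µl of 2x sample buffer, heat, spin and load 15 µl. Include any saved supernatant. Use fresh anti-HA, typically 1:1,000 overnight at 4 °C, and keep azide away from the HRP secondary. While the gel runs, dot some secondary on membrane and add ECL to check that it lights up.

A blank positive control means detection has failed. Signal in leaf but not pellet usually means breakage or failed import, so reprobe for catalase. If that's weak too, grind fresh tissue more gently and pellet at about 12,000 g for 15 minutes after a low-speed clearing spin. If catalase is strong, check targeting with a fluorescent fusion before blaming import, since some HA fusions get into Arabidopsis peroxisomes yet barely show on blots of them, and the same might happen in benthamiana.

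If only the control shows up, check the reading frame, then reinfiltrate at OD600 0.4 with p19 and sample days 2 to 4. Look at the plasmid map today, too, because a C-terminal HA would block a PTS1, while one ahead of a PTS2 gets cleaved off after import.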